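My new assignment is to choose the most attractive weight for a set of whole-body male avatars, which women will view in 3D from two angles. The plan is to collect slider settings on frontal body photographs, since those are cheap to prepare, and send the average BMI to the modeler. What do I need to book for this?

I need 3D sessions too. With young white men's faces starting at BMI 22, women choose about 1.4 units more in two-view 3D than in frontal photographs. Bodies might shift as well, by an amount I can't read off faces. I'll have the same women adjust the same bodies both ways, in random block order, and average each woman's 3D-minus-photograph difference. If it is consistent, the photograph mean plus that difference becomes my trial value. The modeler gets no number until I have measured it.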